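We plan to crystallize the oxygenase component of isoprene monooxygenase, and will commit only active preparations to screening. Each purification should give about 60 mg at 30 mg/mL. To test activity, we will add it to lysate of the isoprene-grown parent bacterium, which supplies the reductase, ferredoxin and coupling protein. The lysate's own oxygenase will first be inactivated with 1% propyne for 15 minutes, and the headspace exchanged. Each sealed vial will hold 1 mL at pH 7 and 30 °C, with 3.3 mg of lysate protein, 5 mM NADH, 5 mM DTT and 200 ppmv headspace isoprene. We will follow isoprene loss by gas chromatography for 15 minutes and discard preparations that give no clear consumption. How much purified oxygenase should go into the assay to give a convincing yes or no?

The tempting choice is a large dose, since protein is plentiful and a false negative wastes a preparation. However, turnover depends on the reductase, ferredoxin and coupling protein, whose amounts are fixed by the lysate.

If extra oxygenase merely saturated those partners, a large dose would be harmless. But each active site needs both electron delivery and coupling protein during its cycle. Excess oxygenase could spread them across different molecules, or waste electrons in unproductive cycles, so that isoprene consumption falls. The propyne-inactivated enzyme remains present and may compete for the same partners. A good preparation could therefore look dead at a high dose, and nothing stated excludes this.

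The native level provides a starting scale. If oxygenase makes up an assumed 3 to 10% of lysate protein, the partners normally serve between 3.3 × 0.03 ≈ 0.1 mg and 3.3 × 0.10 = 0.33 mg. Much less might compete poorly with the inactivated enzyme, while a partly active preparation might need several times more. No single dose is safely inside that unknown window.

Other limits are less troubling. NADH at 5 mM and oxygen in an air headspace greatly exceed the trace of isoprene. Leakage or recovery of native activity could mimic a positive, but would appear in a blank. Residual propyne could inhibit the added enzyme, although thorough headspace exchange should remove most of so volatile a gas.

The recommended plan is to test 0.1, 0.5 and 2.5 mg in separate vials, with buffer volumes matched. This costs 0.1 + 0.5 + 2.5 = 3.1 mg of the 60 mg available. Clear consumption at any dose counts as a yes, and the best dose can then serve for later preparations tested with that lysate batch. A few tenths of a milligram is the likeliest to work well, though confidence in that optimum is low, and inhibition at the top dose is only a risk.

Two controls make the verdict convincing. Propyne-treated lysate with buffer alone defines background loss, and untreated lysate must consume isoprene before failure at all three doses justifies discarding a preparation.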